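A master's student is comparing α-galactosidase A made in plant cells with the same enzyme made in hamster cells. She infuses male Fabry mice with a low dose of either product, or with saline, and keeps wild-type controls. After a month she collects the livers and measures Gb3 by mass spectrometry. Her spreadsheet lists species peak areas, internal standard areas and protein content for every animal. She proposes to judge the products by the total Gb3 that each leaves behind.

**1. How do the values in her spreadsheet arise?**

Fabry mice lack the enzyme that removes the terminal galactose from Gb3, so the lipid accumulates in lysosomes. Infused enzyme enters cells and digests some of that store. The spectrometer detects whatever remains as a family of peaks, because the ceramide portion varies between molecules. Adding the species gives a fair measure of treatment as long as no large part of the family resists it.

**2. When does such a sum conceal a difference, and is she at risk?**

It does so in Fabry mouse kidney. That organ holds Gb3 bearing one or two additional ceramide hydroxyls, and these forms stay close to untreated levels during enzyme replacement. Both treatment groups therefore carry the same large remainder, which pushes their ratio toward one. Kidney work calls for measuring all three classes, comparing the non-hydroxylated sum and listing the others separately.

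She collected liver, however. Mouse liver essentially lacks the hydroxylated forms, and enough enzyme can remove nearly all its stored Gb3. There is no such remainder to distort her comparison, so her proposal is sound.

**3. How should she get from the spreadsheet to a conclusion?**

She should quantify the same set of species in every sample against the internal standard, divide by protein, and add them into one total per mouse. Next she should log-transform the totals, find the difference between the two product means with its confidence interval, and back-transform all three numbers. The result is a ratio of geometric means with its limits. She should also express each group as 100 × treated/saline.

Finally, she should check the wild-type controls, because two products that both reach baseline can be separated only at a smaller dose. Otherwise, an interval that excludes one supports better liver clearance by the product with the lower total.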